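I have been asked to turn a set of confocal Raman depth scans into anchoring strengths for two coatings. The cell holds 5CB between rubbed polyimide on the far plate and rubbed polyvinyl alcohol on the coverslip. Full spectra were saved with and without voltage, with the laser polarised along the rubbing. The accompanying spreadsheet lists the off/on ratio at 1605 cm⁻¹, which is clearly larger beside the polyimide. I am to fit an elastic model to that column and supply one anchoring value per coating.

The two coatings sit at different depths, so light from one crosses much more switched liquid crystal than light from the other. Switching changes the refractive index, which moves and distorts the focus even with the stage still. The resulting signal change varies with depth and survives an off/on ratio. My fit would turn it into a convincing anchoring difference, although the gap could be mostly optical.

I will go back to the spectra and integrate the polarisation-insensitive 625 cm⁻¹ band, N, alongside the 1605 cm⁻¹ band, S. At each depth I need R = (S_off/N_off)/(S_on/N_on). The spreadsheet column equals R multiplied by the optical factor N_off/N_on. I should also confirm that N stays constant as I rotate the polarisation on a uniform, untwisted cell.

Only R goes into the model, with the noise in N propagated. If the gap disappears, I will report that these scans do not distinguish the coatings. That would not prove equal anchoring, because a thin pinned layer could lie below my depth resolution.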